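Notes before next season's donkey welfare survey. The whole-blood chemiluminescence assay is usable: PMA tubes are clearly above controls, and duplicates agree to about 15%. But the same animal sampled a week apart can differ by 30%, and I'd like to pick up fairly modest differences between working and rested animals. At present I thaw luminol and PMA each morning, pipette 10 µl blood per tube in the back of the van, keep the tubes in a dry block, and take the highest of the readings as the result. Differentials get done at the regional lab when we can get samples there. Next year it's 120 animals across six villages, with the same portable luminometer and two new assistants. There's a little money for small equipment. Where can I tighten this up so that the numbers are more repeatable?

My best gain is probably a neutrophil count on every sample, since 15% between duplicates explains only part of the 30% between weeks. I'll make two smears at each bleed and do total white counts that day with Türk's solution, a haemocytometer and a cheap microscope. Fixed smears can wait for the regional lab, and I can then express light per neutrophil.

Next I'll stop pipetting 10 µl of blood. Diluting 100 µl of freshly mixed blood in 900 µl of buffer and dispensing 100 µl gives the same amount more precisely, with the final volume unchanged. I'll run triplicates and replace the highest reading with the area under a fixed-time curve, minus the control. Horse blood can take nearly an hour to peak with PMA, and donkeys may or may not be similar, so I'll first follow a few samples for at least 90 minutes and choose a window that includes the downturn.

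To limit daily drift, I'll use single-use aliquots from one batch of each reagent, standardise time of day and delay from bleeding, and prewarm for ten minutes at 37°C. The money goes on the counting kit, a repeating pipette and a probe thermometer, as the block may overheat in a hot van.

Before the season, both assistants should run the same six donkeys on two occasions a week apart, so I can separate operator error from day-to-day variation. In the survey, I'll mix working and rested animals within each village, day and operator, and record time since work. Even with 30% scatter, 60 per group should detect a difference of roughly 15%.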